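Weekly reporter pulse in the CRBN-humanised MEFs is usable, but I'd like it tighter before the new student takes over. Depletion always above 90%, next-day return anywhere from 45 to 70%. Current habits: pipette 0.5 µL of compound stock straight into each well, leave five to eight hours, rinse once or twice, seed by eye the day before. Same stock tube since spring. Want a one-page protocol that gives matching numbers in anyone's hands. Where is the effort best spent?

Put the effort into a low, accurate dose. Pipetting 0.5 µL is imprecise, and with iberdomide and a super-degron reporter, excess drug can make the signal rise after washout and then fall again despite a second wash. For the protocol:

1. Seed a counted number of cells, aiming for about 70% confluence at final readout, within a fixed passage range.
2. Make fresh stock and freeze single-use aliquots.
3. Dose from one master mix in warm medium, with matched DMSO at 0.1% or less.
4. Treat for exactly six hours.
5. Wash three times with warm complete medium, five minutes each, using fixed volumes and aspirating fully.
6. Read triplicates at washout and 24 hours later, normalised to identically washed vehicle wells.

Titrate once (about 0.1 to 10 nM for iberdomide in humanised cells) and adopt the lowest dose giving 90% depletion, checking that the return at 3 hours holds at 6 and 24. It may stay short of 100%. Then run a plate alongside the student, aiming to agree within ten percentage points.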